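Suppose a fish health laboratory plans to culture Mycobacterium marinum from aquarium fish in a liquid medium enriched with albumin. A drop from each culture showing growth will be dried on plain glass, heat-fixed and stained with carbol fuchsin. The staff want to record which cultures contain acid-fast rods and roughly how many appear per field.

A smear count reflects only what remains on the slide after staining. Heat holds mycobacterial broth smears poorly, even when albumin is present, so counts run low and positive cultures can look negative. Following heat with UV-C converts the albumin into a film that withstands staining and leaves many more bacilli visible. Is it the film that keeps them there? Most likely it is, by trapping cells that the rinses would carry away.

Air-dry the smear, heat it at 65°C for 2 hours, and irradiate it uncovered, facing the lamp, before staining. Begin with an exposure that fixes cell-free medium: 10 minutes at about 3.5 mW/cm² in a crosslinker, or at least 4 hours beneath a cabinet's germicidal lamp. Continue to treat the slide as infectious.

Nontuberculous species can benefit, so expect a gain with fish isolates and check it by counting 100 fields on duplicate positive smears, one shaded with paper. Unless the shaded smear already retains plenty of rods, the laboratory should irradiate every slide before scoring it.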